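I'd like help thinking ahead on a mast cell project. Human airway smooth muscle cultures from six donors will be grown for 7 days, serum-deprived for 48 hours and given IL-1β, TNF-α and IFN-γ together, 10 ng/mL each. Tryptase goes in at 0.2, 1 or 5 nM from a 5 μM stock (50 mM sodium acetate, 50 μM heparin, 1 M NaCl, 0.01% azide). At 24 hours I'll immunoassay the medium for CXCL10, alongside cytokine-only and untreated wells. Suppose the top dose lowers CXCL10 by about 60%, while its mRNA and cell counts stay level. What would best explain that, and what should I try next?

With mRNA and cell counts level, I am looking for something that happens after transcription. Tryptase cuts after lysine and arginine, and CXCL10 is a small, basic protein that shares the medium with it for up to 24 hours, so cleavage is an obvious candidate.

But what else separates the tryptase wells from the cytokine-only wells? They receive vehicle, diluted 1,000-fold at the top dose. That adds 1 mM NaCl, 50 μM acetate and 0.00001% azide, all negligible. It also adds 50 nM heparin, roughly 0.75 μg/mL, which deserves more thought because it binds both IFN-γ and CXCL10, and it rises with the tryptase dose.

If heparin blocked the cytokines or their signalling enough to remove 60% of the output, I would expect the mRNA to fall, and it does not. Could it hide CXCL10 from the antibodies, given that the standards contain none? It would have to mask more than half the protein through dilution and antibody capture. That seems unlikely, since sandwich chemokine assays commonly tolerate heparinised plasma containing far more. Soluble heparin should also tend to release CXCL10 from cell surfaces, raising the reading. Tryptase might instead digest the capture antibody, but folded IgG is a poor substrate for its narrow active-site pore.

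My best explanation is that tryptase cleaves secreted CXCL10 into forms the immunoassay no longer recognises. Next I would incubate recombinant CXCL10, or cell-free medium from stimulated cultures, at 37°C with 5 nM tryptase, matched heparin vehicle, or tryptase plus leupeptin. I would sample over 24 hours and add inhibitor to every sample before assay. I expect a progressive loss with active tryptase, protection by leupeptin and little effect from vehicle. An immunoblot or mass spectrometry would confirm cleavage, and CXCR3-dependent chemotaxis would show whether activity is lost too.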